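How can an accurate average mislead? Tiny balls of cartilage, thawed straight into serum-free medium, can lose their surface cells, probably through an abrupt osmotic change. Overall viability stays high because most cells lie inside, yet the dead surfaces leave poor seams when the balls fuse.

Mice choosing between two sides tend to switch after a mistake while attentive. During lapses they stick to one side and make many errors, so the pooled record suggests that they repeat mistakes. Both summaries blend groups that behave differently, and the effect fades or reverses.

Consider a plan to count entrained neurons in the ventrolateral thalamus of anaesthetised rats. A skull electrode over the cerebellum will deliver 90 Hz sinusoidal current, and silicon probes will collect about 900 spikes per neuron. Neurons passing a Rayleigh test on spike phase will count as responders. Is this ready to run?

The test adds every spike as an arrow pointing towards its phase. Spikes from different parts of the cycle are the blended groups, and, like the two moods of the mouse, they can oppose each other. Responders will be undercounted.

Cerebellar stimulation often locks thalamic neurons to two phases 180° apart, most often at highly effective frequencies such as this one. Unlike lapses of attention, these groups show up in a simple histogram, so plot one per neuron. Then calculate the phase-locking value, the length of the mean arrow, before and after doubling every phase. Do this at any frequency used, and judge by the larger value. With 900 spikes, a conservative cutoff is 4.2/√900, or 0.14.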